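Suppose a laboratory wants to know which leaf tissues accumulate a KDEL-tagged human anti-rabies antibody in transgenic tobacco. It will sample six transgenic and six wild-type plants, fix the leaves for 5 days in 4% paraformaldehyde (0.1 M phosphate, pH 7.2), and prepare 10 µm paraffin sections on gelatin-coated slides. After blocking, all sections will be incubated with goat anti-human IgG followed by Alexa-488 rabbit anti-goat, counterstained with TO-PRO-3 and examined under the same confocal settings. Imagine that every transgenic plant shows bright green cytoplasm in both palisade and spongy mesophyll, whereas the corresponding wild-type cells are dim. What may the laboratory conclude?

I'll follow the antibody from where it is made. KDEL retrieval should keep most of it in the endoplasmic reticulum, which occupies the thin cytoplasm around the vacuole and chloroplasts. Paraformaldehyde crosslinks it there, so it is unlikely to migrate between tissues during dehydration and embedding. Five days of fixation and hot paraffin could mask epitopes, and some protein could wash out, but those losses would weaken the signal. They would matter for interpreting a dim tissue, whereas both mesophyll layers are bright.

Next I ask whether the green light could come from something else. Aldehyde-fixed leaves autofluoresce, and either detection antibody could stick to plant components. To explain this result, however, that background would have to be much stronger in all six transgenics than in wild-type cells given identical fixation, antibodies and confocal settings. The dim wild-type cells show how small it actually is. Transgene stress might alter phenolic fluorescence somewhat, but is unlikely to brighten the cytoplasm throughout both layers of every plant. TO-PRO-3 and residual chlorophyll emit mainly at much longer wavelengths.

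Finally, I consider what is being recognised. Anti-human IgG can also bind unassembled chains and fragments, so the signal locates the transgene product without measuring how much is functional.

I would conclude that the plants accumulate the human antibody, detected as immunoreactive IgG, in both palisade and spongy mesophyll cells. The cytoplasmic pattern is consistent with the expected ER retention, although these images alone establish neither the precise compartment nor rabies-neutralising activity.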